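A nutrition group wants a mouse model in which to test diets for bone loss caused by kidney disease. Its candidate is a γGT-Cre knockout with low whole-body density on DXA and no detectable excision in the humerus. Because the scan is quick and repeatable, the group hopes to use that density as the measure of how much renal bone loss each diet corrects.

DXA divides mineral by projected area, so:

Whole-body density = w × spinal density + (1 − w) × remaining density,

where w is the spine's share of bone area. Deformed vertebrae can therefore shift the total either way without renal involvement. A negative humerus cannot exclude this, because γGT-Cre can delete in spine while sparing long bone. How often is poorly established, so before choosing the endpoint, test spinal DNA for excision, radiograph the vertebrae and examine tails. If the spine is positive, judge the diets on excision-negative limbs.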